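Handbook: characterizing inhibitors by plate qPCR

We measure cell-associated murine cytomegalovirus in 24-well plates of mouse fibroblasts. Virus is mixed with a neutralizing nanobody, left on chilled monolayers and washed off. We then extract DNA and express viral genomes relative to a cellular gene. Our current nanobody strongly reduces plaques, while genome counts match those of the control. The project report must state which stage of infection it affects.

Run a second plate at 37°C, and score penetration on parallel coverslips, before naming a stage. Chilled cells may capture virus mainly on heparan sulfate, so their genome counts can look normal even when warm cells would retain only half as much virus.

1. Incubate virus for two hours at 37°C with buffer, a neutralizing dose of nanobody or a matched inactive nanobody. Divide each mixture among cold, warm and infectivity tests so that the results are comparable.
2. Bind the cold set on ice for 60–90 minutes, wash and extract. Include heparin, which confirms only that you can detect tethering.
3. Put the warm set directly on cells at 37°C for 20 minutes. Change to medium containing the same treatment, then wash and harvest 100 minutes later. This allows firmer receptor binding to contribute.
4. Omit protease stripping, including trypsin harvesting, because you need surface and internal virus together. Divide treated by control genomes per cell to obtain A.
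5. Image identically treated coverslips, using virus with distinct capsid and envelope labels, because qPCR cannot recognize penetration. Find the fraction of capsids without envelope signal, and divide treated by control to obtain P.
6. Compare A × P, the approximate relative capsid delivery, with relative infection. Much lower infection leaves part of the block unexplained.
7. Read both plates together. A cold deficit indicates impaired initial attachment, and a deficit only in the warm suggests impaired stable attachment. Normal totals in both with low P support a penetration block. Effects can coexist and differ among cell types.
8. To check a later block, add nanobody after cold binding, warm the cells and pulse briefly with polyethylene glycol. Rescue without a boost in controls implicates fusion or preceding uptake, although attachment may also be affected.

The temperature discrepancy is thinly documented and its cause is unproven. Sample early times as well, since degradation can also lower genome counts.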